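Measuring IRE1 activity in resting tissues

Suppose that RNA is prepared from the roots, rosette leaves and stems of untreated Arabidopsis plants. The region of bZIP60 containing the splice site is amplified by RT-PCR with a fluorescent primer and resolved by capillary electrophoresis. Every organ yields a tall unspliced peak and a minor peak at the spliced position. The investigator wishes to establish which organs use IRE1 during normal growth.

The minor peak cannot be counted as it stands. PCR across the bZIP60 double hairpin can reproducibly generate spliced-size product from unspliced template, which blank reactions lack. Amplify replicate genomic DNA alongside the samples, under identical conditions and at similar unspliced input, and subtract its signal. Accept splicing only where a sample exceeds the background mean by, for example, three standard deviations. If detecting the minor peak saturates the major one, a percentage will be inflated. Report background-corrected copies per microgram from a standard curve of spliced RNA instead.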